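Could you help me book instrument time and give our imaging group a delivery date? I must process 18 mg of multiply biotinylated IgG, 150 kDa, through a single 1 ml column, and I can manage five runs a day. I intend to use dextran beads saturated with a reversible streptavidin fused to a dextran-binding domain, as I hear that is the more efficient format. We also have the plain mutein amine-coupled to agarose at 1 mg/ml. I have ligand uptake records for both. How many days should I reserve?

Settle the resin first, because it could double your booking. The fusion is more efficient per molecule, but dextran can saturate with so few molecules that coupled agarose binds twice as much per millilitre.

Convert your records to nmol of tetramer per ml of settled resin, using the whole fusion's mass. Rank the resins by that density times antibodies bound per tetramer. For now, assume 15 × 1.0 for agarose and 5 × 1.5 for dextran.

Multiplying by 150 ÷ 1,000 and loading to 80% gives 1.8 and 0.9 mg per run. Your 18 mg therefore needs ten runs over two days on agarose, or twenty over four days on dextran. Half saturating the dextran so that detached ligand can rebind would make it eight days.

These defaults are thinly supported, and IgG may reach fewer sites than smaller proteins. Before promising a date, overload each resin for 30 minutes and subtract flow-through and washes from input. Recalculate the runs from that capacity, check that it holds on reuse, and base the promised quantity on what elutes.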